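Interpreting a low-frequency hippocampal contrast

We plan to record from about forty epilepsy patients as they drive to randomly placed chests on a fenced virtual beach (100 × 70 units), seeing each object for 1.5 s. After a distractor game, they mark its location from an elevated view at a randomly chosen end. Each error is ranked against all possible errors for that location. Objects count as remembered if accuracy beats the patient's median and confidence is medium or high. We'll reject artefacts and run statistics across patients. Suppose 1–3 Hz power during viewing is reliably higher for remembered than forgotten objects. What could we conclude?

The main thing to weigh is whether sorting by accuracy also sorts by place. Chests near the fence may be easier to locate, and hippocampal activity can vary with boundary proximity. Your ranking corrects for the different errors possible at each location, although it doesn't remove a real advantage from nearby landmarks. To create the whole contrast, however, location would have to predict both memory and power strongly. As a rough illustration, if boundary chests made up 55% of remembered trials and 45% of forgotten ones, only a tenth of the boundary-related power difference would leak into your comparison. That difference would need to be ten times your memory effect, which is unlikely. Adding boundary distance to a trial-level model is a simple check.

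Objects near the test viewpoint may also be easier, but that end is chosen at random and isn't known during viewing. Any given location is equally likely to be tested from either end, so the near-versus-far advantage mostly adds noise to your labels and weakens the contrast.

Interictal discharges could matter because they add slow power and disrupt encoding. That combination would tend to raise power on forgotten trials, opposite to your result, and artefact rejection should reduce it further.

You could therefore conclude that there is a hippocampal subsequent memory effect: greater 1–3 Hz power while viewing an object predicts accurate, confident recall of its location in these patients. That supports an association between low-frequency hippocampal activity and successful object–location encoding. It doesn't establish that the activity causes better memory or separate encoding from the attention that supports it, and calling it a theta oscillation would require a spectral peak above the aperiodic background.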